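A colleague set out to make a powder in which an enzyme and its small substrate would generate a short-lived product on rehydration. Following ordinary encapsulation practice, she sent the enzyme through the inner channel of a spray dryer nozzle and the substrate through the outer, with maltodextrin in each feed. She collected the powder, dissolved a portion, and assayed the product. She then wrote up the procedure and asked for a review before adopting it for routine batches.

The enzyme was fed into the part of the droplet that stays wet longest. That matters because a fast enzyme can consume substrate within the second or so of drying, and the unstable product then decays. Small molecules probably diffuse into the liquid core, whereas large proteins tend to gather at the surface and become immobilized early. Feeding the enzyme outside works with this separation. For alliinase and alliin, feeding it inside gives up something over a fifth of the yield, for protection it scarcely needs.

I recommend the following revision.

1. Reverse the feeds, placing substrate inside and enzyme outside. This matters far more than tuning the flow ratio.
2. Begin with 3% maltodextrin in each stream, both at 2.5 mL/min. Set the inlet to 120 °C and keep the outlet from exceeding 50 °C. Mannitol is a poor substitute, as it can cost about half the enzyme activity.
3. Try substrate at 1–4% of carrier mass, with one part enzyme to ten parts substrate by mass. These amounts suit alliinase and need adjusting for activity.
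4. Supply the missing benchmark by drying the reactants separately and blending them at identical loadings. Dissolve both preparations, give them an hour, and measure the product. A sound co-dried powder equals the blend. Compare both with the stoichiometric ceiling, which for allicin is 0.46 mg per mg of alliin.
5. Spike any weak sample with fresh enzyme. If yield returns, active enzyme was limiting. If it does not, substrate has already gone, so inspect the connections and look for exposure to damp.
6. Keep the powder in dry, sealed containers, because humidity alone triggers conversion.

This advice rests on one enzyme-substrate pair under narrow conditions, so she should compare both arrangements before settling the procedure. Similarly sized reactants, a sluggish reaction, or a surface-sensitive enzyme could remove the advantage.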